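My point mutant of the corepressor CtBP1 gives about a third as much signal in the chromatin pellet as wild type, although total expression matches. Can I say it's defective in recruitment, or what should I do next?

Not yet. You've shown reduced retention on chromatin, which could reflect poorer recruitment, faster loss during extraction or less nuclear protein.

Check localization by immunofluorescence first. Then repeat the fractionation in triplicate at 75, 150 and 300 mM NaCl, blotting equal cell equivalents of every fraction and normalizing pellets to H3. A gap that widens with salt suggests weaker binding. Confirm that nuclease releases the signal, since pellets also contain aggregates.

To claim defective recruitment, do crosslinked ChIP-qPCR at known targets, such as CDH1, plus a negative region. Use 2 mM DSG before formaldehyde because CtBP1 binds DNA indirectly. Ideally, deplete endogenous CtBP1/2, which can dimerize with your mutant and mask a defect. Co-IP with ZEB1 would test whether lost partner binding explains it.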